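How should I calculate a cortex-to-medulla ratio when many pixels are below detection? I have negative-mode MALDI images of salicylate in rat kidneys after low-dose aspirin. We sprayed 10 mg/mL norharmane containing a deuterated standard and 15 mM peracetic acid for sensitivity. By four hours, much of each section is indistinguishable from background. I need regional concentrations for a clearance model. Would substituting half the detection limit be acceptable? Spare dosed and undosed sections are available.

Fix the coating before substituting anything, because 15 mM is probably suppressing your signal. Peracetic acid helps near 5 mM, does little at 1 mM, and underperforms plain matrix by 10 mM. Broad dilution steps can miss that window.

Spot equal salicylate droplets on undosed kidney and spray 0, 2, 3.5, 5 and 7 mM in triplicate, since the optimum is poorly established. Compare m/z 137.02 intensities without dividing by the standard. Inspect the tissue under polarized light, and choose a clear gain with small, even crystals, going lower in a tie. Then recalibrate and reimage.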